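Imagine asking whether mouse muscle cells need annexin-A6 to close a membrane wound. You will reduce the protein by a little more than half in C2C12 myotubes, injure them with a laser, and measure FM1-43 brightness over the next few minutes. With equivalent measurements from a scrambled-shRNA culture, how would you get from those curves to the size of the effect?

A quick percentage of clear dye failures would treat every uncertain cell as a success. To see why, divide N wounded cells into R with low plateaus, F with large continuing rises, and U with anything else. Even if every clear call is right, the failed fraction could lie anywhere from F/N to (F + U)/N.

In one immortalized human line with one annexin-A6 shRNA, U is about half of N, so that interval is wide. Yet roughly two thirds of wounded knockdown cells detach within an hour, against roughly a tenth of controls. A later observation can thus reveal a difference that the curves leave open. Results vary among laboratories, and the pattern is not established in mouse cells, so test it as you go.

1. Comparable myotubes are needed, so compare fusion first. Thin evidence from human cells suggests that transduction before differentiation prevents it. Transducing about 8 hours into differentiation works there and is worth trying if yours fuse poorly. Quantify knockdown by immunofluorescence, since blots mix in unfused cells.

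2. An absent cell can be counted only if its position is known, so map targets and unwounded neighbors on gridded glass in both cultures.

3. Extra loss shows only against a low background, so choose a dose most controls survive. The human-cell setting offers a starting point: one 1.3-second two-photon scan over 1 square micrometer, at 820 nm and 110 mW, with 2 mM calcium.

4. Obtain R, F and U, basing the boundaries on controls with and without calcium.

5. At one hour, score every mapped cell and count the missing wounded cells, M. Compare M/N between groups across independent experiments. Never remove missing cells from N, since they are the outcome.

6. Weak adhesion or off-target effects could also raise M. Therefore inspect the neighbors, stain for viability, test whether F cells are preferentially lost, and confirm with another shRNA or a rescue.

If U is small, dye may suffice. If unwounded cells leave or dead cells remain, do not rely on M/N. If U is large and the extra loss requires injury, report M/N and viability together with R, F and U.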